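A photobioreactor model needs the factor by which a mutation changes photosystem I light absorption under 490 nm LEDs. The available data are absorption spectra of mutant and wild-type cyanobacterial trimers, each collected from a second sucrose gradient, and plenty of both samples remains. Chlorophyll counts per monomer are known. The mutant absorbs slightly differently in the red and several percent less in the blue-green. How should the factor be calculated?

Pass both samples through one more gentle gradient, and find out whether the blue-green deficit survives before putting it in the model. The reason follows from how absorbances add.

For monomer concentration m and path length l,

A(λ) = ml[E(λ) + xC(λ)],

where E is the extinction coefficient of the complex, C that of carotenoid, and x the number of loose carotenoids per monomer. The area Q over 550–750 nm is approximately proportional to mlN, with N the chlorophyll count. Hence S = N × A/Q cancels concentration, and the mutant-to-wild-type ratio at 490 nm is

R = (E_mut + x_mut C)/(E_wt + x_wt C).

The model needs E_mut/E_wt. Two gradients can leave x unequal, and each extra carotene adds roughly 2% of the red maximum. Surplus in the wild type therefore lowers R and builds a false handicap into every simulation. HPLC cannot supply x because it pools loose and integral pigment, and averaging cannot remove a consistent strain bias. You must lower x while preserving E.

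1. Record aliquots of both samples against matched blanks, with A680 near 0.8.
2. Mix each remainder with an equal volume of 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Stronger detergent treatment could alter E.
3. Centrifuge in parallel on fresh 10–30% sucrose gradients in this buffer, using swinging buckets at 240,000 × g for 12 hours.
4. Recover the trimers and record them identically.
5. Correct baselines, compute S, and overlay S_mut − S_wt from both stages.

A 350–520 nm feature that vanishes beside a constant red difference belongs to x. A changing red difference warns of damage or free chlorophyll. Support for any fixed number of gradients is slim, so repeat until a shrinking signal levels off. Confirm a lasting carotenoid deficit by analysing the repurified pigments.

Finally, calculate R = S_mut(490)/S_wt(490) from the repurified spectra, accepting a departure from 1 only beyond wild-type preparation variability. If weakly bound pigments might matter in the cell, report R for both stages.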